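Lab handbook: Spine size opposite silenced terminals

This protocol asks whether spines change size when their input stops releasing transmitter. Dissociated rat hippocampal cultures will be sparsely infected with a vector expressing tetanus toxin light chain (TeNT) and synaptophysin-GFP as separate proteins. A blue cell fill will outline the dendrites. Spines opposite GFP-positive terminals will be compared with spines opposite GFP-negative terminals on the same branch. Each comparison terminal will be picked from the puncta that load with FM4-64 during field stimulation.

Use the same-branch comparison as planned. Neighbors are risky controls when the absence of GFP is the only evidence that they work. In cultures of this kind, many terminals lacking intact VAMP2, the fusion protein that TeNT cleaves, show no detectable GFP. Here, however, every control must take up FM dye on stimulation, so its vesicle recycling is measured directly.

1. Image the cell fill and GFP with fixed settings, choosing branches that have well-separated contacts. In a crowded field, one terminal's signal can be assigned to another.

2. Stimulate in FM4-64, wash away surface dye, and image the same fields. The wash matters because dye left on the outer membrane says nothing about recycling.

3. Mark clearly GFP-positive terminals as silenced. These terminals lose nearly all their intact VAMP2 and take up little dye, so a clear reporter signal is enough to classify them.

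4. Mark GFP-negative terminals as active when they have their own distinct dye punctum. Leave out any terminal with neither signal, because nothing shows that it is active.

5. Keep only spines clearly contacted by one classified terminal. A spine touching both kinds cannot be assigned to either group.

6. Measure spine heads in the fill channel with the terminal labels hidden. This keeps your expectations from influencing the outlines.

7. For each branch, subtract the mean spine size at active terminals from the mean at silenced terminals. The pairing holds the postsynaptic cell and its surroundings constant.

8. Summarize those differences for each independent culture preparation, since spines from one preparation are not independent replicates.

There is no need to add sister cultures expressing only the reporter to obtain an active group. That would give up the pairing when each control has already been verified. Proceed with the dye-loaded neighbors as your active controls.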